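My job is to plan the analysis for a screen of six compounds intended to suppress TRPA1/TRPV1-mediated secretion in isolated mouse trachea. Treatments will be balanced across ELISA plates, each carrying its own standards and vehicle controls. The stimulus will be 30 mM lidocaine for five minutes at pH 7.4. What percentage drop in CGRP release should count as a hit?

Most people would ask about plate variation, which the balanced layout already handles.

Any cutoff, though, assumes that shutting the target can remove that much of the output. Where a second mechanism sustains the output, even perfect inhibition scores poorly. I'm reminded of yeast that can't divide their mitochondria: they still keep protein aggregates in the mother cell, since fused mitochondrial nets retain them instead.

If lidocaine opens a comparable side route in trachea, I'd discard good blockers as inactive. That is only a suspicion, but it happens to knockouts in sciatic nerve. There, 10 mM gives release that falls by over 90% without either channel. At 30 mM, wild-type release shrinks and channel-independent release, partly from internal calcium stores, wipes out the contrast.

Before choosing a cutoff, I'll compare wild-type and double-knockout tracheas at 10 and 30 mM, with one stimulation apiece. Lacking knockouts, I'll look for release that persists in calcium-free buffer. I'll screen where the response depends most on the channels, probably 10 mM, and define hits as a fraction of that dependent portion.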